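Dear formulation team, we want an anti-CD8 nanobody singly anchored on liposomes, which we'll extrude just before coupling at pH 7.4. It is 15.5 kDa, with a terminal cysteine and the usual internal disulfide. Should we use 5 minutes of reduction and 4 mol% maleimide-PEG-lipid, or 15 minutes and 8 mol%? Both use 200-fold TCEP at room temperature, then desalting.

Maleimide hydrolysis in storage is the familiar worry, but your liposomes will be fresh. What matters more is that the second option presses harder on a reaction that must stop at one site, and added force tends to buy side products. Implant coatings show a similar reversal: short water-attracting chains can prevent scarring, while thick growth can worsen it, probably by roughening the surface.

For you, overshooting means extra anchors. Fifteen minutes can apparently open the buried disulfide, and dense maleimide can then give a 25 kDa product consistent with three lipids. Coupling efficiency alone would hide this.

Take the first option, which favours single attachment while keeping coupling efficient. Desalt as soon as the 5 minutes end, and include 4 mol% methoxy-PEG-lipid to maintain total PEG. Since disulfide stability varies among nanobodies, check a gel before dialysis for an 18.5 kDa conjugate, with a small harshly reduced sample for reference.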